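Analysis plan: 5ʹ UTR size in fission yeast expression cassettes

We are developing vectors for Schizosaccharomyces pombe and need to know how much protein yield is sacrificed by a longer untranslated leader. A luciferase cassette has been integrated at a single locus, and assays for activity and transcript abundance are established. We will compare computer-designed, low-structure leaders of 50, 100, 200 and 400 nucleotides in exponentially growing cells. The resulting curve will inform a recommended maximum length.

The main risk is confusing length with accumulated sequence effects. Simply minimizing folding and truncating can produce leaders whose load of short C-rich motifs rises with length. In budding yeast such motifs repress initiation and can exaggerate the length penalty. We cannot assume they act identically in fission yeast, but will exclude them as a precaution.

1. All constructs will share their first 45 nucleotides and start codon context, with length added between them, so that changes beside the cap do not alter recruitment.

2. Known repressive motifs and upstream start codons will be prohibited from the outset, including in constant regions and junctions. Lacking a species-specific list, we will disallow adjacent cytosines. This rule is untested, although it removes both motifs implicated in budding yeast.

3. The longest leader will undergo repeated mutation and selection for low pairing and diverse short subsequences until almost entirely unpaired. Partition function calculations will include the coding region and 3ʹ UTR. Every shortened derivative will be rechecked.

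4. Composition, motif counts and A-rich tracts, which might mask a penalty, will be reported by length. Expected motif count is approximately length multiplied by the product of the constituent base frequencies, so matched composition does not imply matched counts.

5. A second 200-nucleotide leader will be designed independently. Its identity to the first should resemble that of shuffled copies, which may exceed 50%. Similar expression will argue against individual quirks, but cannot reveal biases common to both designs.

6. One control will carry a stable 20-base-pair stem far from the cap. Strong repression is expected if initiation requires scanning.

We will confirm transcript starts and analyze luciferase per mRNA. The rough budding yeast expectation, a halving from 50 to 500 nucleotides, rests on one reporter and may not transfer. A much steeper decline, plateau or rebound will prompt a motif search in the added segments, followed by redesign at constant length. Only effects that survive redesign will inform the recommendation, which will apply to unstructured leaders under these growth conditions.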